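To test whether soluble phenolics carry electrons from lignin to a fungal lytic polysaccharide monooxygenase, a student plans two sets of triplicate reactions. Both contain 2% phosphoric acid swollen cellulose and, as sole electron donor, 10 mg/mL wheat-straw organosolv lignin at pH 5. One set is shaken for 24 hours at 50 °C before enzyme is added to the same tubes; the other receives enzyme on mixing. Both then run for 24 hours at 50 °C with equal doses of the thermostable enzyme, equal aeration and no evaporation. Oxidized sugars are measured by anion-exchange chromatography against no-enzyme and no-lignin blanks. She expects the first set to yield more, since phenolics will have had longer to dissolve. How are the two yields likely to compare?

The prediction requires that dissolution limits the reaction and that phenolics remain effective donors while they wait. Enzyme dose, reaction time and evaporation are controlled, and the enzyme misses the preincubation, so any difference should arise mainly from what happens to the lignin.

Small, accessible phenolics should leach from a shaken powder at 50 °C within minutes to hours. The fresh set therefore probably acquires much the same soluble pool early in its own 24 hours, leaving little head start. If the phenolics shuttle electrons and are reduced again by bulk lignin, a small pool may suffice anyway.

Meanwhile, the preincubated lignin spends an extra day in warm, aerated water. Autoxidation is slow for most phenolics at pH 5, and 10 mg/mL represents roughly tens of millimolar phenolic groups, so wholesale exhaustion is unlikely. However, the best donors for the enzyme are the easily oxidized minority, which are the first to be spent or coupled into larger products. Equal aeration during the reaction does not equalize that history.

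That oxidation can also generate hydrogen peroxide, a co-substrate for the enzyme. Any that survives in the tubes could accelerate cleavage, or in excess damage the enzyme. Even a higher yield would therefore not establish the proposed mechanism, and neither blank separates these effects from dissolution.

The most reasonable expectation is similar yields, or somewhat less from the preincubated set, although peroxide carryover makes the direction uncertain and findings on such a loss vary between laboratories. None of these outcomes would decide whether soluble phenolics carry electrons.

She should replace the timing comparison with one in which fresh lignin either contacts the enzyme and cellulose or is held behind a dialysis membrane, keeping her existing blanks. Activity across the membrane would support a diffusible electron donor from lignin.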